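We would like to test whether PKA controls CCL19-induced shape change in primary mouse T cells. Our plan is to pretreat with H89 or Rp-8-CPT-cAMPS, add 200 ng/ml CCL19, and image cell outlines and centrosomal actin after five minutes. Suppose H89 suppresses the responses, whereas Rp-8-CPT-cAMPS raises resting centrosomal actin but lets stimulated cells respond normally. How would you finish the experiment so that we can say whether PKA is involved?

Start by reducing CCL19. In CEM cells given CXCL12, Rp-8-CPT-cAMPS alters resting cells and misses PKA-dependent deformation under strong stimulation, yet partly inhibits it at a three- to fourfold lower dose. That dose effect isn't established for mouse cells or CCL19, but it makes an off-target verdict premature.

1. Use 200 µM antagonist for 30 minutes, with matched vehicle.

2. Give both groups 0, 50 and 200 ng/ml CCL19. Check that vehicle cells still respond clearly to 50 ng/ml.

3. Express each five-minute response as a change from the same treatment's chemokine-free value, and look for a smaller change with antagonist. Keep the actin measurement, since shape can hide a resting drug effect in cells that are already round.

4. Cross-check with the anchoring disruptor Ht31, which does not compete with cAMP. Start at 20 µM for one hour, with Ht31-P as the control.

Report a PKA contribution if both tests support it, and turn to H89's other targets if the response survives while a reporter shows PKA is suppressed.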